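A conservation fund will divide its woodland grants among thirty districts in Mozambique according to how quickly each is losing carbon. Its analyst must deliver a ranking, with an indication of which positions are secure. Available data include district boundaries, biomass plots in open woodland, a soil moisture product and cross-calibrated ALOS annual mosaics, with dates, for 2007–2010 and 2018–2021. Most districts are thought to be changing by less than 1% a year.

Downweight anomalous satellite passes before calculating any district total. Observed power is roughly true power times a factor a for that path and year, so

observed late/early ≈ (true late/early) × (a_late/a_early).

That multiplier is shared along a strip, so it survives district averaging and can reorder the ranking. It may follow soil moisture poorly, probably partly through provider adjustments. However, a bad pass shifts every pair containing it, which reveals it.

Therefore, map annual percentage change for all 16 early–late pairs at one hectare. Inside 240 × 90 km windows, widest across track, separate path combinations by acquisition interval. Measure their first and third quartiles and the proportion of woodland exceeding the all-pair median. Flag any combination beyond the local 10th–90th percentiles on any measure. Step windows by thirds and mask wherever most windows flag a pair.

With w counting each year's surviving pairs, each period's composite is Σ(w × power)/Σw. Weight dates identically, convert to carbon, and calculate district rates.

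Propagate stable-site and calibration errors, and rerank under different windows and percentiles. Treat districts that swap places as unresolved. Bias common to an entire period escapes this screening.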